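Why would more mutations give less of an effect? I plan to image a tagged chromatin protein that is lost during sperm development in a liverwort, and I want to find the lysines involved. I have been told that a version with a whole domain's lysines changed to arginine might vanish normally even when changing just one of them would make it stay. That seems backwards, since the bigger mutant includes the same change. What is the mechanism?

The mechanism is unsettled. The effect itself occurs with histone H1.1 in Arabidopsis female spore mother cells, where a large folded-domain block is depleted despite containing a substitution that alone causes persistence. The accumulated changes might destabilize the protein, make expression too weak for persistence to show, or open another disposal route. Assume your liverwort protein could behave similarly. Single-site tests work under all three explanations, so if your domain mutant vanishes, change its best-supported ubiquitination candidates one at a time and score them blind beside wild type in several independent lines.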